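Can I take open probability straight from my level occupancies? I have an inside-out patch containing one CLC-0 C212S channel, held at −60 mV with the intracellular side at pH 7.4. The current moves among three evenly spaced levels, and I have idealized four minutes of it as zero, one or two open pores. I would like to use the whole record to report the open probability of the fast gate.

**Best answer:** Yes, use the whole record. You would need to trim it if the slow gate kept shutting both pores, as happens in Y512A under your conditions. Some of those closures last under 200 ms and blend in with fast ones, so zero-current events beyond about five fast closed-time constants, roughly 50 ms, have to go.

You have C212S, however, which shows essentially no detectable slow closures at this voltage and pH. Total the time at each level, calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), and make the usual check that the occupancies are binomial.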